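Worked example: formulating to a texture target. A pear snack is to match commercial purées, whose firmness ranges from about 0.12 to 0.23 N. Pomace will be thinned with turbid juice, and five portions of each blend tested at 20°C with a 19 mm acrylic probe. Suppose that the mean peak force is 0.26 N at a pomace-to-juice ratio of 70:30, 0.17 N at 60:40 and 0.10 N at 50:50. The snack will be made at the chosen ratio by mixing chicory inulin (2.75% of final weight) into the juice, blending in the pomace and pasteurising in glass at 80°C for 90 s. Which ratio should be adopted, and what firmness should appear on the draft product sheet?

Adopt the 60:40 ratio and enter a firmness of about 0.17 N on the draft sheet, measured at 20°C with the 19 mm probe.

The commercial range has a midpoint of 0.175 N, so this blend sits almost at its centre. The 70:30 blend is too firm by 0.03 N, and the 50:50 blend is too soft by 0.02 N.

Because the blends were measured before inulin addition and pasteurisation, it is reasonable to ask whether those steps could move the product out of range. They would have to raise firmness by about 35% or lower it by about 30%. Inulin forms gels at roughly 15% or more in water, depending on chain length. Here it is 2.75% of the product, and under 7% even while it is in the juice alone, so it will mostly dissolve and add only a little body. Firmness in this mixture comes mainly from packed pomace particles, whose proportion barely changes.

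Heating at 80°C for 90 seconds is also mild, and too brief to break down much cell wall material. The pear's native pectin would need a far higher sugar content to set like jam. Neither step is likely to use up the margin on either side, or to make a neighbouring ratio the better choice.

The draft entry should read: "Pomace to juice 60:40; firmness approximately 0.17 N; target range 0.12 to 0.23 N."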